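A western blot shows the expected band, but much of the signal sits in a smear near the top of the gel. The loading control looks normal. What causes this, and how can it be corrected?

The smear is most likely aggregated target, caused by boiling (especially with membrane proteins) or incomplete reduction. A soluble loading control often escapes both.

Take unboiled lysate, add sample buffer with fresh 100 mM DTT, and compare 37°C for 30 minutes, 70°C for ten and 95°C for five beside your usual preparation. Sonicate and spin first, and load only 10 to 20 µg. Keep whichever condition moves signal into the expected band. If none does, try 8 M urea without boiling. For a very cysteine-rich target, also try increasing the reductant, since standard doses may leave some disulfides intact.

A persistent smear may be modified protein. PNGase F tests for N-glycosylation, while immunoprecipitating the target and blotting for ubiquitin tests for ubiquitination. A knockout or knockdown lane will show whether the smear is your protein at all. Until then, quantifying only the sharp band could mislead you.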